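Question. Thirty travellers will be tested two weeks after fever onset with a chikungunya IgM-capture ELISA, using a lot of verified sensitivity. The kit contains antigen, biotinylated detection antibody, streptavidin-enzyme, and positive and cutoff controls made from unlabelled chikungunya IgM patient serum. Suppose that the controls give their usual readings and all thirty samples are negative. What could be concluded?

Model answer. A wholly negative plate rests on its controls, since a broken test and a true absence give the same sample readings. Controls mislead when they can produce signal without the broken component. Biotinylated IgM does this, binding streptavidin even after the antigen or detection antibody has failed.

These controls, however, are unlabelled serum. They acquire biotin only when their captured IgM binds antigen and that antigen binds detection antibody, exactly as in a traveller's well. Their normal readings would therefore show that the entire sequence worked.

The run would be valid, and all thirty should be reported as having no detectable chikungunya IgM.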